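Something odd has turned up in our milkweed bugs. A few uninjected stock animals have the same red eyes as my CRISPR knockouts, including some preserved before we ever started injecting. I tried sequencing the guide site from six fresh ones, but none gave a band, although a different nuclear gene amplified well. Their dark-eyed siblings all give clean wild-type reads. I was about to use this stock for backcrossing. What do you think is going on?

Your stock probably already carries a recessive allele of your target gene, with a deletion or large insertion that prevents amplification. The preserved animals show that red eyes predate your knockouts. Dark-eyed carriers would read as wild type because only their intact copy amplifies, so hold off on backcrossing.

1. Repeat the PCR with a dark-eyed control, adding short amplicons on either side of the guide site. Then try long-range PCR between the nearest sites that work and sequence the product. A junction would give you a carrier assay, while an intact region would suggest a simple primer mismatch.

2. Cross red-eyed stock animals to confirmed knockouts, using virgin females. All red-eyed offspring points to the same gene. Dark-eyed offspring points to a different pigment gene, though that explains the failed PCR less well. Score the sexes separately, because only daughters are informative if the gene is X-linked.

3. Backcross to animals cleared by the carrier assay or by test crosses to red-eyed mates, scoring at least 20 offspring each. An independent stock, checked the same way, is the fallback.

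Recheck your knockouts too if they came from this stock. An apparent homozygote could carry your edit over the allele that does not amplify. Keep some red-eyed stock animals breeding separately, since an independent allele would be useful support for your phenotype.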